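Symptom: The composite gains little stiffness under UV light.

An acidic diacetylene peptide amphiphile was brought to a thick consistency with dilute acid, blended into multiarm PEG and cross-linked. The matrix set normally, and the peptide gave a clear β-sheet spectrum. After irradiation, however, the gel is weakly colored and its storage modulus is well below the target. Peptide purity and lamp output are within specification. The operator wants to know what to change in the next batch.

Probable cause: The thickening step may have reduced polymerization. Suppressing charge promotes assembly, but the reaction appears to depend on a precise molecular orientation that stronger assembly does not ensure. Adding more acid or extending the β-sheet segment can make matters worse.

Remedy: Select the pH by how much polymer forms. The first three steps matter most.

1. Dissolve fresh amphiphile in water at pH 7, adding no salt. Accept a free-flowing stock, since long fibers can be present without a gel.
2. Set up samples of about 5 mM at pH 5, 7 and 9. Where possible, also test peptides with more and fewer charged residues, as a single residue can change the signal twofold or more.
3. Follow their spectra from 30 seconds to 60 minutes of irradiation. Choose the greatest integrated absorbance between 400 and 700 nm, and test nearby pH values. Strong absorbance at 640 nm relative to 530 nm marks the ordered blue form. Neither reading measures absolute conversion.
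4. Adjust all ingredients to the selected pH before combining them. Begin at 50 mM amphiphile and 10% multiarm PEG, with the cross-linker going in last. Try one whose charge is opposite to that of the fibers, which can give a much stiffer gel even if the reaction slows slightly.
5. Once the matrix has set, irradiate it under mineral oil. Fix the exposure at the point where the slowest sample's modulus levels off. Allow roughly 45 minutes initially with an intense 365 nm lamp.

Verification: Compare moduli before and after exposure at 1 Hz and 0.1% strain, alongside a control that cannot polymerize. Good reinforcement can exceed tenfold, while the control should stay nearly constant. Test under service conditions as well, because a day in buffered saline may leave only about a quarter of the stiffness.

Limits: The packing explanation is inferred, and the pH evidence is sparse. Other amphiphiles, particularly cationic ones, may favor another pH. Repeat the screen after changing the sequence, salts or lamp.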